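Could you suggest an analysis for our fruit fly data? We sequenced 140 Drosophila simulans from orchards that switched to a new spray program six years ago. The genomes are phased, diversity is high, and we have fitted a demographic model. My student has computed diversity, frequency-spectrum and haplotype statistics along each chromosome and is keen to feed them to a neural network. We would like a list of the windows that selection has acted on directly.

Most people would first train on completed hard sweeps, completed soft sweeps, their linked flanks and neutrality. Your favored alleles may still be spreading, though. That network would usually call an unfinished hard sweep linked, seldom soft, even when perfectly centered.

Add partial hard, partial soft and a linked class for each, with final frequencies of 0.20 to 0.99. Train on about 2,000 simulations per class under your demography. This should recover most partial hard sweeps while barely affecting the original classes. Findings differ between labs, so compare both networks on held-out simulations.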